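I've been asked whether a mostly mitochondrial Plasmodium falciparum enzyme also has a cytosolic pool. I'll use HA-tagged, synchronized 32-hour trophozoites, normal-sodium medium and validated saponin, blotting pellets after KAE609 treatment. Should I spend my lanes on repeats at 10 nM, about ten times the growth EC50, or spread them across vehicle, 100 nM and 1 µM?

The first option takes its strength from a different, very sensitive response. A process with a higher threshold can stay silent there and seem not to exist. I remember that glutamine-deprived cancer cells ignore the usual dose of the inhibitor CX-5461, nobody knows why, yet can respond to more.

Stopping growth says nothing about releasing my enzyme. A small cytosolic pool could stay put in every repeat, and I'd write "exclusively mitochondrial".

I'll take the three conditions, for two hours each, and conclude from 1 µM. Even with aldolase gone, a minor pool may leak only at that dose, which mitochondrial signal can survive. If aldolase itself remains, I'll recheck stage and saponin before adding more drug.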